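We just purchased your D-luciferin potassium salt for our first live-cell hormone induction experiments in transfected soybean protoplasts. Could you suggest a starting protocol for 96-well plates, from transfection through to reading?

A good starting point is PEG transfection followed by live reading in 0.5 mM D-luciferin. Make a 50 mM stock (about 16 mg/ml) in sterile water and freeze single-use aliquots at -20 °C, protected from light.

- Resuspend protoplasts at 500,000 per ml in 0.4 M mannitol, 15 mM magnesium chloride and 4 mM MES, pH 5.7.
- Mix 200 µl cells with 20 µg firefly reporter plasmid in 20 µl. Add 220 µl fresh 40% PEG 4000 in 0.2 M mannitol and 100 mM calcium chloride, and leave for 10 to 15 minutes.
- Dilute with 1 ml W5 solution, spin at 100 g for two minutes and wash once.
- Resuspend in 0.5 M mannitol, 20 mM KCl and 4 mM MES, pH 5.7. Pool transfections and dispense about 20,000 cells in 100 µl per white well, using wide-bore tips.
- Rest for two to six hours at 22 to 25 °C, add luciferin and take a baseline after another hour in darkness.
- Add hormone or matched solvent in triplicate, initially at 0.01 to 10 µM. Read for one second per well every 30 minutes for six hours, then next morning, keeping the plate covered.

An overnight rest may let background luciferase build up and mask induction. The best timing for soybean needs testing, so compare two, four, six and eight hours with overnight, and choose the clearest separation between hormone and solvent wells, even if it's dimmer.

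Include untransfected cells for background and a constitutive luciferase control. If that control is dim, check viability and DNA quality before adding more luciferin. Young, just-expanded unifoliate leaves usually give the best soybean leaf protoplasts.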